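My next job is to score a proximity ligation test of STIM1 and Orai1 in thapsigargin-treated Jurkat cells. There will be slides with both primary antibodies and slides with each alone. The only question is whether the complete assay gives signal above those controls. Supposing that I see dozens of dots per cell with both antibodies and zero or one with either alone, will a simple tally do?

When would I distrust a tally? I'd worry if I were measuring how association changes between resting and depleted cells. For this pair, depletion can yield larger dots without noticeably more of them. Since that differs from lab to lab, I would have to check number, size and brightness against our own controls before making such a comparison.

But this job only asks whether there's signal above antibody controls that are practically blank. Even if several neighbouring signals were scored as one, that would just make my tally conservative. Dozens against zero or one would still be unmistakable, and knowing the size of the dots wouldn't alter the answer.

I'll make sure that the slides share an amplification time and imaging settings, pick fields using the nuclear stain, and apply the same detection rule throughout. Then I'll plot dots per cell for the antibody pair beside both controls. If the gap is as wide as supposed, I'll conclude from the counts that the signal exceeds single-antibody background.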